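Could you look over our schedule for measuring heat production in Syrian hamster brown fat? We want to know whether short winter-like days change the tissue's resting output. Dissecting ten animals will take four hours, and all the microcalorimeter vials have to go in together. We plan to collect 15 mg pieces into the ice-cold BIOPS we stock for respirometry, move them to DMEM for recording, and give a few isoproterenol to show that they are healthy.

The change that matters most is to collect into warm, nutrient-containing medium. Mouse brown fat left for hours in cold BIOPS can lose about half its resting heat, and rewarming during equilibration does not restore it. Its stimulated output survives, so your isoproterenol control could look excellent despite a badly lowered baseline.

Put each piece directly into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Alternate animals from the two day lengths, and load within six hours.

Support for this comes from limited work in mice, so run a hamster pilot first. Hold some pieces warm for your longest expected wait, then load them beside pieces just cut from matched animals. Weigh them all, equalize total vial volumes and allow about 45 minutes to equilibrate. Calculate blank-subtracted basal heat per gram over one window before the cumulative curves flatten, then divide held by fresh.

Proceed if the confidence interval excludes a loss large enough to matter for your question. Otherwise, use smaller batches loaded promptly. You can keep using cold BIOPS for mitochondrial respirometry.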